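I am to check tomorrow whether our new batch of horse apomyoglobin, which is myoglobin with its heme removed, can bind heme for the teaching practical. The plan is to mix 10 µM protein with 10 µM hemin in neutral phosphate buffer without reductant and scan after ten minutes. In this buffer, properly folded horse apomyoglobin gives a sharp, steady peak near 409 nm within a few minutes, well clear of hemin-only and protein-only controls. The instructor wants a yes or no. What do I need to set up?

I'll take the ten-minute scan as planned, with hemin-only and protein-only cuvettes made up at the same time. I'll correct all three spectra for buffer and subtract both controls from the mixture, since free hemin absorbs in this region too.

When would an early reading mislead me? It would with HtpA from Shewanella oneidensis, whose heme peak takes more than four hours to appear without reductant, and comes sooner and larger with 5 mM dithiothreitol (DTT). If I had a suspected heme carrier of unknown speed and its first scan were flat, I would follow it for six hours with and without DTT before calling it a nonbinder.

But I already know how fast this protein binds in this buffer. Good apomyoglobin gives its peak within minutes, so whatever holds HtpA back has no bearing on my reading. A batch that shows nothing at ten minutes is no use for the practical.

I'll book the spectrophotometer for half an hour and pass the batch if the corrected spectrum shows the sharp peak.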